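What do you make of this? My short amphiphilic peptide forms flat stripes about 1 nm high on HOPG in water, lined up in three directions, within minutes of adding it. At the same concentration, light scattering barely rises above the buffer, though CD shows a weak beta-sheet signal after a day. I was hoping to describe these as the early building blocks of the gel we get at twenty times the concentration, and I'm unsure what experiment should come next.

My best bet is that the graphite is templating the stripes. Three directions, 60 degrees apart, reflect its lattice, and 1 nm fits a single layer of peptide lying flat. They form in minutes while the solution barely responds, so I wouldn't call them gel building blocks yet. The late CD signal could come from a separate, slower assembly.

The next experiment is to see what exists without graphite:

1. Run cryo-TEM on the dilute solution, fresh and after a day, and on a thin film at gel concentration as it sets. Similar ribbons in both would support a connection. Negative stain is a reasonable fallback, though it can introduce adsorption and drying artefacts.
2. For a quick check, image the same samples on mica in liquid, using aminosilane-treated mica if the peptide is negatively charged. Fibrils appearing only in aged samples suggest growth in solution, but a blank surface may just mean poor adsorption.
3. Dilute ten- and a hundredfold and watch on fresh HOPG. Stripes nucleating and lengthening in place support surface growth. Image peptide-free water first, since contaminants can also form stripes on graphite.

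If gel fibrils look related, follow their formation with time-resolved SAXS and CD. For now, I'd write "surface-templated assemblies on HOPG".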